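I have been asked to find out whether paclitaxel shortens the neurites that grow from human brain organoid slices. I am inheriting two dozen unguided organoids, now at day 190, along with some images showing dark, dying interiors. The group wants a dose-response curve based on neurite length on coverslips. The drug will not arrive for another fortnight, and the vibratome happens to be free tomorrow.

My curve needs neurites, and those need attached slices. I am tempted to cut tomorrow and spare the interiors further damage, but slices left in suspension for days may no longer stick. I could lose even my vehicle controls.

So I will put up with the necrosis and keep the organoids whole, choosing the smaller ones. Dead cores usually drop away, and the living rim is all I need.

Once the drug is here, I will book one session for both cutting and plating. The night before, I will put 0.1 mg/mL poly-D-lysine on the coverslips. In the morning I will rinse and dry them, give them an hour of Matrigel at 37°C, and rinse again. Then I will cut 250 µm sections from 3% low-melt agarose in ice-cold buffered saline, rest them in the incubator for just 1–3 hours, and plate them, rings included.

I should see attachment by day two and sprouting around day four. I will stain to exclude astrocytes from my lengths. The tolerable delay is not established, so I would try any postponement alongside fresh batchmates first.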